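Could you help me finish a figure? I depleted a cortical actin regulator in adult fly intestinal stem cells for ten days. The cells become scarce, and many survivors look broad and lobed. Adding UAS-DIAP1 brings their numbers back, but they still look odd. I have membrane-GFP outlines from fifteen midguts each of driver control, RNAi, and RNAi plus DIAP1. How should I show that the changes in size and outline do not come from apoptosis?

You need a fourth cross, the driver with DIAP1 alone, imaged alongside age-matched flies of the other three. DIAP1 can enlarge these cells by itself, and bigger cells are more lobed whatever their genotype, so it could produce both features you see.

Start with area distributions. Only enlargement beyond DIAP1 alone supports a size effect independent of apoptosis. If the two DIAP1 groups look alike, the question stays open.

Next, calculate form factor, 4π × area/perimeter², and aspect ratio, major/minor axis, since elongation also lowers form factor. Plot form factor against area for each genotype. If they are related, select an area window all genotypes share, check that sizes inside it agree, and report cell counts. Compare gut medians there with Mann–Whitney tests.

If RNAi plus DIAP1 cells are as lobed as RNAi cells and more lobed than DIAP1-only cells, apoptosis is probably not the main cause, although other death pathways could be. Try other windows and show the unadjusted data too. Evidence for DIAP1 enlargement is limited, so let your new cross establish its extent.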